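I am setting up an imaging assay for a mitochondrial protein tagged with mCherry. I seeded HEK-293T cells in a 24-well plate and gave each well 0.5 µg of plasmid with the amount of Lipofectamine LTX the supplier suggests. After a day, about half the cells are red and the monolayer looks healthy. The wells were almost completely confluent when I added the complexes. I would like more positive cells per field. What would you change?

Optimize within the supplier's normal range. A standard plasmid dose can be far too high in lines that react strongly to foreign DNA, such as PC-3, probably because their antiviral defenses suppress expression. Those lines call for much less DNA with the same lipid volume. Yours are HEK-293T cells, which barely express cGAS, STING or IFI16, so there is little reason to expect that benefit.

1. Split an actively growing culture so that the wells are about 70 to 80% confluent at transfection. Crowding is the first thing to fix, because dividing cells admit plasmid to the nucleus more readily.
2. Confirm the plasmid concentration and check on a gel that it is mostly supercoiled.
3. Keep 0.5 µg per well and try three or four lipid volumes across the recommended range, each in triplicate. Form the complexes in serum-free medium.
4. Score red cells against a nuclear stain at 24 and 48 hours.

Take the condition that gives the most positive cells while leaving mitochondrial shape normal.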